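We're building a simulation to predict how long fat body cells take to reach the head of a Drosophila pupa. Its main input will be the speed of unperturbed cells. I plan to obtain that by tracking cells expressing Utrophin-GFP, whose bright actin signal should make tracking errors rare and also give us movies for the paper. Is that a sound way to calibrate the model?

Those tracks would come from cells carrying an actin-binding probe, and Utrophin-GFP can slow pupal fat body cells despite labelling them well. Your model could then predict late arrivals even with flawless tracking. GMA-GFP can also change speed. For the movies, use LifeAct-GFP, which can label these cells with no detectable speed effect, and compare an unchecked line with reporter-free siblings before pooling their tracks. The model itself needs only speeds, so calibrate it on pupae carrying NLS-mCherry without any actin reporter, averaging nuclear speeds within each animal.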